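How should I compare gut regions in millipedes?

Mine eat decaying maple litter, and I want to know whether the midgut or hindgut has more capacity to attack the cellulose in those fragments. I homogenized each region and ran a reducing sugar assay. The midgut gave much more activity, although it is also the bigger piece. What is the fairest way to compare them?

Most people would first divide by protein, but that still counts wall enzymes, which probably cannot reach litter inside the peritrophic membrane. They can make the midgut win misleadingly.

Slit fresh segments and that membrane in cold buffer at luminal pH. Rinse out fluid and all fragments without scraping, then homogenize and assay contents and walls separately, including detergent extracts of the pellets. Compare total contents activity per gram of animal.

The evidence is limited and comes from insects, so check each region's luminal share. Similar shares would justify your original ranking.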